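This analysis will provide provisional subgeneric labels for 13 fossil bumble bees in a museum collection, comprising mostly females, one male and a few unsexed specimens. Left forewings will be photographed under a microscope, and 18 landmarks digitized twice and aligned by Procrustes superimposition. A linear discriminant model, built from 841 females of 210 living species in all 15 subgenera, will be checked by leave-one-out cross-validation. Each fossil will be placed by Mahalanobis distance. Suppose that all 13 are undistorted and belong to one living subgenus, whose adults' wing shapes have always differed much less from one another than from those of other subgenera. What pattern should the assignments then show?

The classifier responds to the relative positions of 18 landmarks after size, position and orientation have been removed. Mahalanobis distance then measures departure from each subgeneric mean, scaled by variation within subgenera. Anything that shifts those landmarks could therefore imitate or conceal affinity.

Sex is the obvious candidate, since the reference contains only females. To change a label, dimorphism would have to carry a wing roughly halfway towards another subgeneric mean, along the discriminating axes. Here, however, adults of the subgenus, which includes males, have always differed much less among themselves than from other subgenera. Sex differences are consequently too small, as are allometry and change through time. Most of the fossils are female anyway. If dimorphism did matter, the male and perhaps some unsexed specimens would separate from a consistent group of females.

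A second concern is that the model always chooses a nearest group, even when none fits. Fossils from outside the living subgenera could scatter among labels or share one at unusually large distances. That possibility is excluded by the stated membership, and distortion is excluded too. Duplicate digitizing should show landmark error to be small against such separation.

The assignments should therefore converge on the one correct subgenus, most likely for all 13, including the male and unsexed specimens. Distances should be broadly comparable to those of its living members and clearly smaller than distances to the alternatives. Any isolated miss should be marginal, with no systematic split by sex.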